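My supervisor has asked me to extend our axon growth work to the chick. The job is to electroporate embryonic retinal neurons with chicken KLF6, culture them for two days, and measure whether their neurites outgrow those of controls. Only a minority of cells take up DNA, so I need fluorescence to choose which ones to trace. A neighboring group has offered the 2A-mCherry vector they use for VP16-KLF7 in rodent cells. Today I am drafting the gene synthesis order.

The decision that matters most is whether I order the gene with its stop codon. The borrowed vector would require leaving it off. In rat cortical neurons, that design can wipe out the bulk of KLF6's effect on length while serving VP16-KLF7 well enough, so our neighbors' experience can't vouch for my protein. Leftover 2A residues, incomplete separation or reduced expression might be responsible. The evidence is narrow, and I don't know whether it extends to birds.

I'll therefore order native KLF6, with a stop and no tag. Each electroporation gets four parts of that plasmid to one part of an independent EGFP plasmid. Controls get the same mass of EBFP plasmid in place of KLF6. Since these cells are new to us, I'll confirm by staining that green neurons have extra KLF6, and retune the proportions if necessary.

Should we later need a single plasmid, I'll run both versions together. Provided untagged KLF6 increases length, I'll divide the linked version's gain over control by the untagged version's gain, and switch only for a value near one.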